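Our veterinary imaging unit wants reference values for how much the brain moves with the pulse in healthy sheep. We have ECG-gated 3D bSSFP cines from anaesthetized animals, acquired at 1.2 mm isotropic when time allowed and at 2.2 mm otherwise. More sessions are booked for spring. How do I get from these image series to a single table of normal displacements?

Each frame records the brightness of tissue and cerebrospinal fluid at one point in the heartbeat. Phase-based optical flow turns changes in that brightness into displacement, so signal fluctuations in mixed voxels may be counted as movement. In human brains, voxels coarser than about 1.8 mm can give inflated values, even after matrix and physical smoothing are equalized. Simply averaging your scans could thus set the normal range too high.

The evidence is slim, the explanation is untested, and the cutoff may differ in sheep. Treat these settings as starting points.

1. Build the table from 1.2 mm scans alone. This choice matters most. In spring, image a few animals twice at each size, and admit the coarse data only if the discrepancy lies within repeat-scan scatter. There is no known factor for correcting them.
2. Pad every volume to identical dimensions so the filters match. Do this in image space, since padding k-space alters the spacing.
3. Run each frame through a complex steerable pyramid with six orientations to get responses R, amplitudes A and phases φ.
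4. Loop the heartbeat five times to sharpen temporal filtering, and keep the first four heart rate harmonics of the phase changes Δφ.
5. Obtain ∇φ = Im(conj(R)∇R)/A². Differentiate the demodulated response numerically, then add the carrier term back analytically.
6. Solve for the u that minimizes Σ W·A²(∇φ·u − Δφ)², summing over orientations, the two finest levels and a Gaussian window W. Begin at σ = 6 mm, or five voxels, and convert u to millimetres.
7. Magnify levels and temporal bands individually, keeping those that move coherently. Raise σ until the field settles, then lock everything for the whole flock.
8. Exclude anything travelling more than 1.5 voxels, where linearity breaks down. Log heart rate and look for whole-image flicker, since both can change amplitudes.

Call the values apparent displacements, and cross-check them against phase-contrast velocities integrated over time.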